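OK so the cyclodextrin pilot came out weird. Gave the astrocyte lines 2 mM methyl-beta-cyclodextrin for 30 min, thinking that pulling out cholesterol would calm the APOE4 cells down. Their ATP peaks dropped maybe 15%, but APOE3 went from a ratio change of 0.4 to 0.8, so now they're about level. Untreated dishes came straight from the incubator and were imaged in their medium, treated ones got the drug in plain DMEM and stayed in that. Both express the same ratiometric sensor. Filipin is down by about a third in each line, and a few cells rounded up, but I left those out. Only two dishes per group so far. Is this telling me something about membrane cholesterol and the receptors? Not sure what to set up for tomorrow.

My best bet is that taking away the serum did this, assuming your usual medium contains FBS. In immortalized lines, serum can hold the E3 response down, probably through its lipoproteins. Within minutes in plain DMEM, E3 peaks can rise to E4 levels while E4 barely changes. Only the treated dishes lost their medium, so you can't credit cholesterol yet. Washing away secreted factors or nucleotides that desensitise P2Y receptors could also contribute. A real cholesterol effect is possible, but filipin only shows that extraction worked.

Tomorrow, run both lines in three conditions: untouched in their own medium, plain DMEM for 30 minutes, and DMEM with 2 mM cyclodextrin for 30 minutes. Match temperature, pH and ATP addition, and interleave at least three dishes per group, then repeat on separate days. If time is short, do E3 with and without the DMEM swap first.

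If DMEM alone raises E3, return it to fresh medium with 10% FBS for five minutes, which should bring it back down. If only its saved medium does that, suspect secreted factors. To test your original idea, give drug and control dishes that same recovery and record in serum, rechecking filipin because serum resupplies cholesterol.

If only cyclodextrin raises E3, test cholesterol-loaded cyclodextrin as a control and try restoring cholesterol after depletion. An ATP dose-response would then show whether sensitivity has shifted or both lines are simply hitting a ceiling.

Compare resting ratios too, and count the rounded cells in each line, since excluding them could bias the result. If rounding is common, drop to 1 mM.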